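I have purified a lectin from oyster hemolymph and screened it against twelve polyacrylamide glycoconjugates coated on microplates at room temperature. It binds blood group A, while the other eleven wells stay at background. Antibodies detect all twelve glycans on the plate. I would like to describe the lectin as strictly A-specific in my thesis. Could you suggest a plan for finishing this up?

Calling it strictly A-specific now could exclude real ligands, because a glycan can fail on one carrier and bind on another. How often is unknown. Your antibodies show presence, without proving that the lectin has access.

Coat all twelve as both polyacrylamide and human serum albumin conjugates, and subtract each glycan-free carrier's signal. Test at room temperature and 4°C, then check phenotyped saliva. Reproducible, specific binding on either carrier counts. Write "no detectable binding" only where both carriers fail at both temperatures, controls work and saliva does not contradict you.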